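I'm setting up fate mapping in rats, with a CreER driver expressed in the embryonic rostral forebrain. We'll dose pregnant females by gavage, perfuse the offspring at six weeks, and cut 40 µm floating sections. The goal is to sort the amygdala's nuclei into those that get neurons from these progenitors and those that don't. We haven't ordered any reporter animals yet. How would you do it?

Half of your classification will depend on finding no signal, weeks after the event that was meant to create it. Whenever a record is written in one cell and read in its distant offspring, it can be lost at the writing or at the reading. The tissue looks the same in both cases as it would if no offspring had arrived.

For you, tamoxifen-induced recombination does the writing, and reporter expression in mature neurons allows the reading. A lapse in either would put a supplied nucleus on your unsupplied list.

There is a reason for caution from mice. ROSA26R lacZ labels most adult forebrain neurons given a suitable driver, yet seems to miss some in Fgf8-CreER and Fgf17-CreER lineages. That observation is qualitative and unexplained, and other labs' results are mixed. It doesn't show that any rat reporter has the fault, so you'll need to find out for yours.

A blank with ROSA26R, or an unvalidated rat equivalent, isn't proof that no neurons arrive. Establish first that Cre works efficiently before the amygdala neurons are born, and compare dosing on consecutive days without borrowing mouse dates. Then breed the driver separately to a broadly expressed reporter and, if obtainable, a neuronal one, analogous to the mouse Tau-lox-STOP-lox-mGFP-IRES-nLacZ. You need the broad one to see progenitors. Compare them at six weeks with the same dosing and section levels, treating label unique to the neuronal line as a likely miss by the other. If you can get only one line, call your second category "no contribution detected with this driver, timing and reporter".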